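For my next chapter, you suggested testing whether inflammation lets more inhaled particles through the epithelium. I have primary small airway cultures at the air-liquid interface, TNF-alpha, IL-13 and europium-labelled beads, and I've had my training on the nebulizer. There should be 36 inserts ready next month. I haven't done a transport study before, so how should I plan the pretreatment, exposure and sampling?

I'd compare vehicle, TNF-alpha and IL-13 at one bead dose, sampling the same inserts repeatedly. Use 27 for the main study, ideally three donors in triplicate per condition, or three independent runs if you have one donor. Keep three for a pilot, three as bead-free blanks and three as leaky controls, opened with about 5 mM EGTA in calcium-free buffer.

Start by nebulizing onto cell-free inserts to check that the beads cross the membrane, since 0.4 µm pores can hold back even much smaller particles. Make europium standards in medium and lysate, and check a bead-free filtrate for leached label. Then use the pilot to find a dose at which 0.1% transport is measurable, starting around 1 µg/cm².

Once the cultures are fully differentiated, add each cytokine basally at 10 ng/mL for 48 hours, refreshing daily and continuing through sampling. This tests acute barrier effects. If your chapter concerns asthma-like remodelling, give IL-13 for 7 to 14 days instead, remembering that the extra mucus may reduce transport. Measure transepithelial resistance (TEER) before and after treatment, and wash all surfaces identically, finishing at a fixed time several hours before exposure.

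Nebulize about 200 µL, or your chamber's usual volume, with all conditions in each run, and allow about ten minutes for settling. Include a cell-free insert to measure the deposited dose. Move the inserts to a clean plate immediately, because stray aerosol in the basal medium looks just like transport.

At 1, 2, 4, 8 and 24 hours, transfer them to fresh warm medium and keep the old. Finish with an apical wash, TEER and lysis of the cells with their membrane. Read everything by time-resolved fluorescence or ICP-MS, aiming to recover at least 80%. Compare cumulative basal signal as a percentage of deposited dose, with donor or run as the replicate. Save some medium for IL-8 and LDH to confirm that TNF-alpha worked and to check for cell death.

If the groups differ early but converge by 24 hours, compare their surface liquid depth by confocal imaging in a follow-up before crediting the barrier. Cytokines can change that depth, and a deeper layer may delay crossing by diluting the beads and lengthening their path.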